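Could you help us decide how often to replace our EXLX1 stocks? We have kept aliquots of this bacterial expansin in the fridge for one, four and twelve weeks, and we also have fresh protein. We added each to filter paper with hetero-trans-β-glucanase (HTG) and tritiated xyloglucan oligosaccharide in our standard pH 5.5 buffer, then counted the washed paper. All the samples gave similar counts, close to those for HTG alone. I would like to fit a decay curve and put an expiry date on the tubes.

Hold off on fitting, because these counts cannot distinguish live expansin from dead. Even fresh protein barely stimulates HTG at pH 5.5, the enzyme's optimum. Stimulation tends to peak at 4.5, with a moderate response at 6–6.8.

First, test fresh expansin against buffer in triplicate at pH 4.5, 5.5, 6 and 6.8, checking the pH of the complete mixture. Subtract inactive-HTG blanks and take the ratio of counts with expansin to counts without. Use the pH where it is reproducibly greatest and counts sit well above background.

Keep bovine serum albumin at 0.33 mg/ml throughout, and confirm that the response survives more. Otherwise, inactive expansin might look potent merely by keeping HTG from binding to the paper.

Next, reassay the stored aliquots beside a dilution series of fresh protein. Read each as an equivalent fresh dose, since the response may be curved, and divide by the dose added. Plot that fraction against storage time and set the expiry where it crosses your acceptable limit.

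This assay is not established for stability testing, so validate it with known mixtures of fresh and inactivated expansin.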